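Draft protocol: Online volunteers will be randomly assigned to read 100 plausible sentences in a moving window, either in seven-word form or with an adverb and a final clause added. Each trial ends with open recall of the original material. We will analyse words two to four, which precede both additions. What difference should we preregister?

Comments: Sentence-final wrap-up is the usual concern, but none of the analysed words ever ends a sentence.

Notice, though, that identical openings belong to tasks of visibly different size. People facing more steps may allot less time to each, beginning with the first. The masks could provide that cue here, although this account is untested. Predicting no difference, or slowing from memory load, would probably miss the direction, and the surprise might be dismissed as carelessness.

Expect the unchanged words to take about a quarter less time in the long version, even as recall gets worse. Total length can affect every region. Treat that size as provisional, and amend as follows.

1. Preregister faster reading in the long group, with identical probes in both.
2. Code short as −0.5 and long as +0.5, and standardize trial.
3. Fit log(RT) ~ length * trial + (1 | participant) + (1 | item), adding supported random slopes. Do not residualize within participants, which erases the group difference.
4. Convert the length coefficient b to a percentage with 100 × (exp(b) − 1).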